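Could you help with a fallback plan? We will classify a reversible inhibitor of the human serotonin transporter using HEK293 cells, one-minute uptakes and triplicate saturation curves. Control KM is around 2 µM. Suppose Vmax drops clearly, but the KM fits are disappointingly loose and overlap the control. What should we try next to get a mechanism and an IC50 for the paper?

Your classification would hang on a parameter failing to move, estimated just where the signal is weakest. That leaves room for a real shift, and there is reason to expect one: substrate changes how long a protein spends in each conformation, and therefore how much target a selective ligand can find.

Serotonin drives your transporter toward the inward-facing state, because the return with potassium is slowest. A compound that binds both orientations but favours that one gains potency as serotonin rises. Its modest lowering of KM would vanish inside your intervals. You would call it purely noncompetitive, and a trace-substrate IC50 could be about three times too high for saturating conditions.

Those saturation curves cannot establish independence from substrate, so spend your next plates on complete inhibitor titrations at 0.1, 2 and 10 µM serotonin. Run them together, within the linear period, with your original preincubation. Calculate IC50(low)/IC50(high) and its confidence interval. Expect about 0.2 for competitive inhibition, 1 for pure noncompetitive and 20 for uncompetitive, with intermediate values suggesting mixed binding. Until you have that ratio, write "apparently noncompetitive" and say that IC50 may fall severalfold at high serotonin.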